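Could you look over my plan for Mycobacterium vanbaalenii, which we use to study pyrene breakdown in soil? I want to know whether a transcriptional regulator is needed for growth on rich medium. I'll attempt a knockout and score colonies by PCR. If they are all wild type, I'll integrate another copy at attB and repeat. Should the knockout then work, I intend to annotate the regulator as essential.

Every knockout in that scenario would still carry the regulator at attB, so growth without it would remain untested. In the related M. smegmatis, a pdtaS deletion obtained that way survives losing its extra copy.

Try displacing yours with an empty attB vector bearing a different marker, using an equal amount of gene-carrying vector as the control. Select only for the new marker, and verify loss of the old copy. Annotate the regulator as dispensable on rich medium if verified yields are similar, and as likely essential if only the control swaps in.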